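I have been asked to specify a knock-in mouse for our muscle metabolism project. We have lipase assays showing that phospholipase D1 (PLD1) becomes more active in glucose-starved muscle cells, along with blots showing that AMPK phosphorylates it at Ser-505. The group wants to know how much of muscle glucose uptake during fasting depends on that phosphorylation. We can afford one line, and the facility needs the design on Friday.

My reflex is alanine, but S505A reportedly abolishes basal lipase activity. That mouse could make me blame phosphorylation for everything a dead enzyme causes. I will propose S505Q, since glutamine blocks phosphorylation while preserving resting activity.

The evidence is thin, so before ordering I will test both substitutions in unstimulated cells, as I would at any new site. At matched expression, I want (mutant − vector)/(wild type − vector) near one, within replicate variation. That measurement decides which allele we order, however closely alanine resembles serine.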